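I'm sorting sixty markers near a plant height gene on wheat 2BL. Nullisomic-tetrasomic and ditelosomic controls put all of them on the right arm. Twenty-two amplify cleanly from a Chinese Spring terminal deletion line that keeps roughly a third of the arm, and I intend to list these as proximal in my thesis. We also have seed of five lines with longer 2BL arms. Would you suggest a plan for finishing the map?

Grow those five lines before you write the list. Your bands show that the sequences survive in one stock, but a nominally terminal deletion can also hold a small piece from near the telomere. This happens in 4AL-13. Most lines show no such piece, but you cannot tell about yours from banding or repeat PCR.

Because this gene matters to you, score all sixty markers on all five lines. The one broken closest beyond your boundary is especially useful. List a marker as proximal only if it amplifies in your original line and all five others. Call the original negatives distal where the series agrees.

If any of the twenty-two drops out in a longer arm, repeat that reaction. Several markers with the same dropout pattern point to a rearrangement, probably a distal fragment in your original line. Bin them separately and take their position from the other five.

Next, order the lines to minimize cases where a shorter arm holds something a longer one lacks. Report that order and each line's observed content, since published fraction lengths can mislead on either. Check the genome assembly before selecting flanking markers.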